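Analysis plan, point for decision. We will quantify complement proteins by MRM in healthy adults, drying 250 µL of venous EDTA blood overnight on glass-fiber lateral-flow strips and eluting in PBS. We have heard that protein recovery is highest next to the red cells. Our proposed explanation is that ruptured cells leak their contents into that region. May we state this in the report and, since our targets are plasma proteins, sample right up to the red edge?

We will do neither. Protein yield per area in the nearest 5 mm is almost twice that of the 15 mm beyond. Ordinary plasma proteins, abundant and scarce, share this pattern, so leaked cell contents cannot be the whole excess. The report will describe the gradient and leave its cause unsettled. We will elute a single 1.5 × 1.7 cm piece from about 5 to 20 mm past the edge. Retaining raw values, we will multiply responses by the across-strip mean total protein over the strip's own total, which more than halves replicate variation for well-measured proteins.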